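Does a mouse that walks badly have weak legs? After spinal cord compression, the group with shorter strides can be the better swimmers. They are more sensitive to pain, and probably guard their paws. Gait registers both influences, so the group with more of the unwanted one is misjudged on the other.

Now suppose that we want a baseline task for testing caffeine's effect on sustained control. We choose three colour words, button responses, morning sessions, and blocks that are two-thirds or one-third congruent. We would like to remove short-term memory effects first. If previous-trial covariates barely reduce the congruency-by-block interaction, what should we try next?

That interaction is our gait score, and it too has a second input. People respond faster when a word calls for the response it called for last time. Those matches favour congruent trials only in our mostly congruent blocks, so we could overstate control, and later credit caffeine with changing it.

The mice need extra tests, but we need only another column. A word can retrieve its latest response from well before the previous trial, and accounting for that can erase the interaction. Not every lab finds this, so check. Look back through the unfiltered block to the same word, in any colour. Enter +0.5 if the response matches and −0.5 otherwise, omit first appearances, and see whether the interaction survives that covariate.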